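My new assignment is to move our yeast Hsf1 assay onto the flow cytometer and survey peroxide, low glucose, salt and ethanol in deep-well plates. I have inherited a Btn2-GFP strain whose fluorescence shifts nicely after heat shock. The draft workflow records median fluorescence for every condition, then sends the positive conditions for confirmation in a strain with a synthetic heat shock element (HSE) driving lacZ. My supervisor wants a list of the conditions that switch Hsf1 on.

I should run both reporter types against every condition and keep anything that either detects. Sharing a heat response does not mean they share other responses. Tagged Btn2 and Hsp26 can reveal starvation but barely register peroxide, whereas HSE-lacZ can do the opposite. The draft could therefore lose peroxide at the cytometer and starvation at confirmation. Counting more cells will not reveal a protein that was never induced.

I will add an Hsp26-GFP strain in the same background and hold all three at OD600 0.2-0.8. My pilot will vary dose and time, taking peroxide into the millimolar range and comparing 0.05% with 2% glucose over several hours. Mocks get identical transfers. After subtracting autofluorescence or assay blanks, I will tabulate treated signal divided by mock signal and assign each stress its reproducible responders.

Candidates then need testing with the responding promoter's HSEs mutated, because Msn2 and Yap1 also act on native genes. If everything stays flat, I will write "activation not detected."

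The evidence for these blind spots is limited and mixed, so my own pilot decides the assignments.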